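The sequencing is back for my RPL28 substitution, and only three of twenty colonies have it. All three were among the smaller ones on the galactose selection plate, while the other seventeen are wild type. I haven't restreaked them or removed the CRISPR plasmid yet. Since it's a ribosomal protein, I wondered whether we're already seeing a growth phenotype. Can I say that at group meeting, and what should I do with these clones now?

Not yet. You can say that three of twenty carry the substitution and all three were small, but that a growth effect is untested. It's plausible for RPL28, but check your plasmid map first. If nuclease and guide each have a GAL1 promoter, the two can recombine and give large, unedited colonies, so even harmless edits tend to be in the small ones. With any vector, cutting and repair can delay colony formation, and plasmid burden or petites could also contribute.

Restreak all three on YPD now, confirm plasmid loss, resequence single colonies and freeze them promptly, because slow ribosomal mutants can acquire suppressors. Take two wild-type siblings through the same steps, and check everything on glycerol for petites.

Then compare growth curves or tenfold spot dilutions on glucose and galactose alongside the parent. If all three remain slow, you have good evidence, and restoring the wild-type allele would confirm the cause. If they grow normally, you still have three useful edited clones.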